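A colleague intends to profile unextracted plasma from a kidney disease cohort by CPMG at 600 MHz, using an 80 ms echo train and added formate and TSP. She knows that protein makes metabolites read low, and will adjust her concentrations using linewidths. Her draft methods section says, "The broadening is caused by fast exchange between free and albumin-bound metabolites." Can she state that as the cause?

She should give it as the likely cause. Fast exchange is the leading explanation, but a wide line does not by itself identify the process that widened it.

She can say outright that interaction with protein broadens and weakens the peaks, leaving plasma concentrations low by up to 30% as a rule and sometimes by half. She can also say that a shorter T₂ means both a wider line and faster decay during the echo train, which is why width predicts loss.

Her adjustment is empirical and suits her settings. Each visible concentration is multiplied by (0.567 × B + 0.9984). Here B is the peak's full width at half height in Hz, less its protein-free width, less the amount by which formate is wider than in the protein-free standard. Resolved peaks then come within about 10% of totals. She can quantify against formate, avoiding TSP, which albumin attenuates. Hippurate and indoxyl sulfate may disappear altogether and need a separate assay.

She should keep the analysis and write, "Protein interaction broadens these peaks, most likely through fast exchange between free and bound molecules."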